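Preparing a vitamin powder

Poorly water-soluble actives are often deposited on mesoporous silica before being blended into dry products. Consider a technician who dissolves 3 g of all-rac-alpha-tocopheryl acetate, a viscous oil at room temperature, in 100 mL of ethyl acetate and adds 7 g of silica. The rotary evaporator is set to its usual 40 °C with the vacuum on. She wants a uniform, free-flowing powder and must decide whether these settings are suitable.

The decision depends on whether the active can crystallize as the solvent leaves. A crystalline drug such as fenofibrate can do so during cool vacuum evaporation, probably because it reaches saturation before it has been adsorbed, and the product then releases more slowly. For that drug, one boils off the solvent at atmospheric pressure and reserves vacuum for final drying.

This form of vitamin E, however, is already liquid at room temperature. Concentrating it at 40 °C yields an oil that soaks into the pores, with no crystals to prevent. The usual settings are therefore appropriate.

The technician should rotate the flask in the 40 °C bath and lower the pressure gradually, so that the slurry does not bump into the condenser. When the free liquid has gone, she should dry the powder under full vacuum and measure residual solvent. Assaying several portions will show whether the vitamin is evenly distributed. If the dried powder is greasy or flows poorly, she should check the mixing and the proportion of oil to silica.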